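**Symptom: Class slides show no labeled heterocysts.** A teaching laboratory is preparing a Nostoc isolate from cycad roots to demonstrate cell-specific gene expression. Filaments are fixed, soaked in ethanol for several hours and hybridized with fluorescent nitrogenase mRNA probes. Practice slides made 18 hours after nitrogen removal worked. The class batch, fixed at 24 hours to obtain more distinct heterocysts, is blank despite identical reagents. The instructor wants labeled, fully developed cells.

The telling detail is the 24-hour harvest, when heterocyst envelopes may have just closed. Probe exclusion at that stage can be temporary, so retreating to younger cultures may needlessly sacrifice mature examples.

**Remedy:** Let the culture continue, and fix portions near 36, 48 and 60 hours. Find thick-walled, weakly pigmented cells first, then count how many carry signal. Such cells are mature and should not be presented as new proheterocysts merely because they label. Recovery is known only from limited Anabaena work and may be partial, so test this isolate before scheduling the class.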